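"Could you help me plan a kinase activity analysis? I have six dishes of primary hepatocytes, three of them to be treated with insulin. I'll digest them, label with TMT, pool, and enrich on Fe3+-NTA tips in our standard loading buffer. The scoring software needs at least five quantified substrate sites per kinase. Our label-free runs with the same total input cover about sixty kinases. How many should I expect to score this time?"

Your peptides will already carry TMT when they reach the resin, whereas your sixty kinases came from untagged material. Tagged phosphopeptides can run straight through Fe3+-NTA, probably because the tag weakens retention. You may therefore score fewer kinases, as lost substrates push some below your five-site threshold. The eluate could still be highly specific, and the insulin ratios could look normal, since all six channels are lost together.

Get your forecast from spare lysate. Label half of a digest and mock-label the rest. Load equal amounts of each in your standard buffer and in 0.5% acetic acid, equilibrating the latter tips with that acid at pH 3.0. Re-enrich the flow-throughs and washes, and compare the fraction of phosphopeptide signal lost. For absolute recovery, compare labeled standards added before and after enrichment.

If tagged peptides escape, the milder load is the first remedy to try. Adopt it if it loses less with acceptable specificity. Then set your input from the labeled recovery, and estimate kinase coverage from the labeled pilot's site list.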